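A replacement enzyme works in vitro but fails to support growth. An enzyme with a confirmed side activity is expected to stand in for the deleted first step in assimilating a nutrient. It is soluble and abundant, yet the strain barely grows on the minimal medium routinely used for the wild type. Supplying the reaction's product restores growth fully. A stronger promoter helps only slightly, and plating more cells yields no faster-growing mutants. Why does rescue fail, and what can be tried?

My best bet is that the enzyme sees too little substrate. Side activities often have a Km in the millimolar range or higher, and a medium designed around the native enzyme may leave the intracellular concentration far below that. Rescue by the product shows that the downstream pathway works. An already abundant enzyme leaves little room for more expression, and if the shortfall is large, no single mutation may give visible growth on that medium.

First, try the nutrient at 1, 5, 20 and 50 times the usual concentration, as solubility allows. Include an empty vector control and the wild type to reveal background growth and toxicity. Enzyme-dependent growth that rises with concentration, but not in an osmotically matched control, supports substrate limitation. A flat response could still mean that uptake is limiting, so try expressing a transporter constitutively, especially if the missing product normally induces uptake.

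Before plating even more cells or starting serial passage, repeat the selection across the concentrations the wild type tolerates. Extra substrate can let modestly improved mutants form colonies, and may let the parent divide enough to produce more mutants. Incubate for a week or more, and pick both early and late colonies.

The next possibility is that the enzyme performs poorly under cellular conditions. Its native substrate may compete, or a cofactor or cosubstrate may be scarce. Measure kcat and Km at physiological pH and cofactor levels, then add the native substrate. Strong inhibition argues for reducing that metabolite's pool, while extract activity that requires added cofactor argues for improving its supply. If the reaction is thermodynamically unfavourable, overexpress the next enzyme to remove the product.

Once you have modest growth, passage several independent cultures at high nutrient concentration and lower it gradually as they speed up. This lets small improvements accumulate, whereas your original plates probably demanded one large jump. A limiting supplement of product can sustain the early passages. Sequence the improved strains, checking read depth for amplifications, and move the enzyme gene into a clean background to separate enzyme changes from host changes.

If that fails, select from an error-prone PCR or active site library under the most permissive condition that still requires the enzyme, or screen a few homologues, whose side activities can differ enormously.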